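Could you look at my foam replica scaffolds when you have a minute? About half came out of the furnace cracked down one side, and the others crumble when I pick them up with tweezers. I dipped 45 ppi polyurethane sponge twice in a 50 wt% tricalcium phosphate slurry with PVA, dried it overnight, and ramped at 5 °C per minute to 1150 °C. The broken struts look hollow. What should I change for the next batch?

Slow the burnout first. At 5 °C per minute the polyurethane expands and gives off gas while the coating is still fragile, which probably explains the cracks. Try 1 °C per minute to 600 °C with a one hour hold, then 3 °C per minute to 1150 °C, hold for three to four hours, and cool at 2 to 3 °C per minute. Hollow struts are normal, as that is where the sponge was.

The crumbling suggests too thin a coating, since 50 wt% is only about 25 vol% solids. Go to 60 to 65 wt% with roughly 1% ammonium polyacrylate dispersant and 2 to 3% PVA by powder weight, and ball mill it. Wash the sponge beforehand, then apply three coats, squeezing out the first evenly, blowing the pores clear and drying between coats. Turn the pieces as they dry so slurry does not collect on one side.

Measure shrinkage and look at a broken strut. Thin, dense walls need more coating, whereas chalky walls with little shrinkage need finer powder or a longer hold. Avoid simply firing hotter, because beta TCP starts converting to alpha at around 1125 °C and that can crack it too. If XRD shows alpha, drop to 1100 °C.

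Should they still be weak, dip the fired scaffolds in thin slurry and sinter again.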